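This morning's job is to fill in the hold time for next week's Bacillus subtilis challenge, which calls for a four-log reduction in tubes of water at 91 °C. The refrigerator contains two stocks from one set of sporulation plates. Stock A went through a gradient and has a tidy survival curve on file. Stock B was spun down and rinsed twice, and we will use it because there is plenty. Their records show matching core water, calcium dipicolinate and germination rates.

My first thought was to copy A's time, but I was wrong to regard the stocks as interchangeable. Purification can reduce wet-heat resistance while leaving all three recorded properties untouched. B is lightly washed and plate-grown, which is where I should expect the largest gap. A's time would probably leave too many survivors.

So B needs its own curve. I will heat it at the challenge concentration in water at 91 °C, sampling well past A's four-log time, and plate each sample alongside an unheated control. I will read where log10(N/N0) reaches −4 directly, since extending the early slope would miss any bend. To that I will add the tubes' warm-up and room for batch variation, then test B in the coldest rack position with enough spores to see the full reduction.

I cannot just scale up the old number. Few strains have been examined, and no dependable factor exists. I will write B's washing procedure beside the final hold, so that anyone who changes it knows to measure again.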